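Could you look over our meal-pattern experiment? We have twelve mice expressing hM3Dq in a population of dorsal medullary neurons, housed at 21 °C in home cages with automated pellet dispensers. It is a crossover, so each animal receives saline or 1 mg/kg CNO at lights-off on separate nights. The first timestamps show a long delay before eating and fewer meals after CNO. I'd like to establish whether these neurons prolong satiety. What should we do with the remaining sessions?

The standard analysis compares meal sizes and intervals within each mouse, but a dispenser records the same silence from a sated animal and a torpid one. A routine 1 mg/kg dose can activate brainstem neurons so strongly that mice cool, spend less energy and barely eat. Neither a crossover nor receptor-negative controls can exclude this, because the targeted neurons produce it. Use your sessions to find a dose that leaves metabolism intact.

1. Borrow calorimetry cages and a thermal camera. Allow three days of acclimation and three of baseline. Keep and report your usual room temperature, which is cool enough to favour torpor.
2. Expand the crossover to saline and 0.03, 0.1, 0.3 and 1 mg/kg, in balanced order, with a return to baseline between sessions.
3. Record intake throughout, and measure body temperature before each injection and 2 and 24 hours afterwards.
4. Convert gas exchange in ml/h to expenditure in kcal/h using (3.941 × VO2 + 1.106 × VCO2)/1000. Examine each hour, as suppression may last only a couple of hours.
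5. Select the smallest dose that cuts intake while expenditure and temperature both track saline. This choice matters more than any detail of meal analysis. About 0.03 mg/kg may suffice, but that figure has little support across circuits, so trust your own series.
6. Repeat the dispenser experiment at the selected dose, and calculate latency, meal size and intervals from those nights. Present stronger doses separately.
7. Test conditioned taste avoidance at the same dose before using the word satiety, since a warm mouse can still feel sick.

Should every effective dose also suppress metabolism, describe a combined response. For now, your timestamps show reduced feeding at 1 mg/kg, with torpor-like suppression not excluded.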